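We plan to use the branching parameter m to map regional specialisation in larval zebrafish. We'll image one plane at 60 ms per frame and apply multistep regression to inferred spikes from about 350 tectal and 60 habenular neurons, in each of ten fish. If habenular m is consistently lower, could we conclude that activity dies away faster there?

You would be comparing a derived number across samples of very different sizes. When an incidental property contributes to a score, it produces the same false contrast in every replicate. Lysate binding assays offer an example: DNA and RNA raise fluorescence anisotropy, probably by slowing the probe in a thicker solution, and so imitate bound protein.

Your incidental property is cell count. The habenula could appear to have shorter-lived activity even with identical dynamics, so that result wouldn't establish specialisation.

Multistep regression underestimates m when a fixed subset of neurons is summed within slow frames. In one model, 60 cells is well inside the severely biased range.

Plot m against random subset size for each region. Record enough habenular cells to reach a plateau, provisionally 125 or more, then compare both regions at one count, averaging repeated draws. Trimming the tectum to 60 can show whether count matters, but the bias also depends on true m, so base your conclusion on the larger common count.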